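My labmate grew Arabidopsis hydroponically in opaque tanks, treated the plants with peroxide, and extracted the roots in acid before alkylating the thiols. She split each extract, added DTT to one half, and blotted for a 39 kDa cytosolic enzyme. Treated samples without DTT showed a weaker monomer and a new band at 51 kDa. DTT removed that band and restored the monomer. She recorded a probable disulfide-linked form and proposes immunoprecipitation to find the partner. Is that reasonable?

Yes, her reading is reasonable, and she should go ahead.

A band near 50 kDa that appears only without reductant deserves special suspicion in extracts of green tissue. There, the Rubisco large subunit is extremely abundant and can give more nonspecific antibody signal when unreduced, imitating a complex that reduction breaks apart. Her samples, however, come from roots kept out of the light, which contain essentially no Rubisco. That explanation does not apply, and she has no reason to add a Rubisco depletion step.

The usual reasoning therefore holds. She trapped thiols during extraction, which guards against disulfides forming in the tube. The new band follows oxidant treatment, the monomer weakens as it appears, and DTT reverses both changes. Together, these observations support a disulfide-linked form with a partner of roughly 12 kDa.

She can immunoprecipitate from alkylated extract without reductant, include the customary control antibody or knockout sample, and submit the 51 kDa region for mass spectrometry. Her word "probable" is appropriate until that analysis confirms the enzyme and identifies its partner.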